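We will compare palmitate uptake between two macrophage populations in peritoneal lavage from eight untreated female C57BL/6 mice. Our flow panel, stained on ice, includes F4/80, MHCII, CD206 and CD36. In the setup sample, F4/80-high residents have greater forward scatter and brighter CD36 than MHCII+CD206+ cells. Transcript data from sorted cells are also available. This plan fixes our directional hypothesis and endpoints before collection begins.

**Hypothesis.** We expect greater uptake in MHCII+CD206+ cells, because size and cold CD36 staining rank these populations backwards. MHCII-high cells gain surface CD36 within 20 minutes at 37 °C, possibly from internal stores.

**Primary endpoint.** We will incubate one million cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After two washes in cold BSA buffer, we will stain for viability and surface markers and acquire immediately. BODIPY intensities will be paired within each mouse.

**Supporting endpoints.** We expect the same population to have more intracellular CPT1A, more Cd36 and Pparg transcripts, and greater mitochondrial potential at similar mass. If these agree against surface CD36, we will discount the surface stain as a predictor.

**Temperature control.** For each population, we will divide background-subtracted CD36 intensity after 20 minutes of warming by that of an aliquot kept cold. Ratios above one will suggest understated availability.

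**Limits.** These measurements will establish neither oxidation nor CD36 dependence.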